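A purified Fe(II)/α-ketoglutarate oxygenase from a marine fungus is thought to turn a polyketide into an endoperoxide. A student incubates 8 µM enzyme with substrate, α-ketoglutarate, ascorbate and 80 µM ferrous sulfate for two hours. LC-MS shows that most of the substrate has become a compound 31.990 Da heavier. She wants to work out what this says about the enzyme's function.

The recorded peak reflects both what the enzyme released and what happened to it afterward.

Each active site binds one iron, so the iron outside active sites is at least the amount added minus the enzyme concentration. Here that is 80 − 8 = 72 µM, which ascorbate keeps reduced. Fe(II) can split an O–O bond and initiate rearrangement. Rearrangement conserves the formula, so the endoperoxide and its isomer both show a gain of 31.990 Da. Neither mass nor substrate consumption separates them, and NMR describes only what survives.

Catalysis needs bound iron, while this side reaction is attributed to the surplus. She should therefore purify without chelators, assay with no added iron, and run the supplemented mixture only for comparison. After an acid-free quench, replacement of one peak by another of equal mass flags a probable artifact.

This mechanism is largely inferred, but she can test it by treating the unsupplemented reaction's isolated product with Fe(II) and ascorbate alone. If the isomer appears, she should characterize the untreated product.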